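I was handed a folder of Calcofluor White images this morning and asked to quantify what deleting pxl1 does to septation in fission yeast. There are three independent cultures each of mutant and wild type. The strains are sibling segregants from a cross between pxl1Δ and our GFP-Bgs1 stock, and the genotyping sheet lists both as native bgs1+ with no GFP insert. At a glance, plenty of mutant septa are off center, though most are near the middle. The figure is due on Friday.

A hasty write-up would get the background wrong by seeing GFP-Bgs1 in the pedigree and labeling the effect an underestimate. That warning belongs to cells that actually express the fusion. It partially suppresses ring sliding and septation defects in pxl1Δ, and reportedly helps an rng2 mutant too. Since wild type is centered already, the gap narrows and Pxl1 looks less important than it is.

These segregants inherited native bgs1+ and no GFP, however, and their septa were visualized with a dye. There is no fusion here to rescue anything, so I can do the ordinary two-strain comparison.

1. I will hide the file names and score every intact, focused cell in each field, so that striking cells do not get preference.
2. For each cell with one septum, I will measure its length L and the distance d from the septum to the closer tip.
3. I will convert these to percent offset, 100 × (L/2 − d)/L, which lets me compare cells of different lengths.
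4. I will plot the distributions and calculate the fraction above 10% for each culture. Roughly a third is typical of this deletion, with almost none in wild type, so a majority of nearly central septa is no surprise.
5. I will count unseptated, singly septated and multiseptated cells separately, expressing each as a fraction of all cells.
6. After restoring the names, I will subtract wild type from mutant for each measure and calculate confidence intervals using cultures as the replicates.
7. I will give both genotypes in the legend and describe the result as septum position, since still images do not show rings moving.

The difference can go into Friday's figure as the effect of deleting pxl1 under these conditions. I need no additional strains and no caveat about tags.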